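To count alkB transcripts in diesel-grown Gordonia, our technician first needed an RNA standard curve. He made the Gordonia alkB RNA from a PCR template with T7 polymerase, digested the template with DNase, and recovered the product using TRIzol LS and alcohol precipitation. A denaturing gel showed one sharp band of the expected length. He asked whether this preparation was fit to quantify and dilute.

Seeing Gordonia and TRIzol on the same notebook page is a reason to check where the RNA came from. Trouble arises when it must be recovered from whole cells of this genus or of Rhodococcus, with their tough, waxy envelopes. Steel beads mostly fail there, as does lysozyme followed by TRIzol. The dependable route is to digest with 40 mg/mL lysozyme, free of detergent, at 37 °C for an hour and then use a silica column.

This RNA was synthesized by T7 polymerase in a tube, so there was never a cell wall to breach. Organic extraction and precipitation are a normal cleanup for such a reaction, and the single sharp band indicates a full-length product. Lysozyme would have nothing to digest and could introduce RNases.

He can go ahead with the standard. He should measure its concentration, convert mass to copy number using the transcript's molecular weight, and prepare tenfold dilutions in RNase-free tubes. A reaction with the reverse transcriptase left out will show whether any template remains.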